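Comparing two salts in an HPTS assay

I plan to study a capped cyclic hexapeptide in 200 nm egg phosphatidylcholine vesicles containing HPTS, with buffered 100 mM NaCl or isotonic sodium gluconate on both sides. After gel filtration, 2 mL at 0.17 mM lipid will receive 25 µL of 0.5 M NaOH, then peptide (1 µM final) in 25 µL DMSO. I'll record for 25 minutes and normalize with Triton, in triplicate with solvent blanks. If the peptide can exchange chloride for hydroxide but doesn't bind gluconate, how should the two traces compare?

Let's follow the charge. The pulse adds about 6 mM NaOH, raising the outside pH by roughly a unit in a typical 10 mM buffer. HPTS responds as the interior becomes alkaline, but sustained hydroxide entry needs an anion to leave. With 100 mM chloride inside, we have ample supply for the few millimolar of exchange required. Gluconate is too hydrophilic to cross unaided, so in those vesicles a membrane potential quickly stalls hydroxide entry.

Could we be breaking vesicles instead? DMSO is about 1.2%, which egg phosphatidylcholine tolerates, and the pulse changes osmolarity by only a few percent. Each salt is balanced across the membrane. We have one peptide per 170 lipids, a low loading for a small capped ring to act as a detergent. To mimic the result, it would have to rupture a large fraction of the chloride vesicles while sparing the gluconate ones. With the same lipid and osmolarity, that is unlikely, and general lysis would show up in both traces.

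What else differs between the salts? Background leakage need not cancel, because chloride crosses slightly faster than gluconate, and the dye response may vary a little with the medium. However, each salt has its own solvent blank and Triton endpoint, which account for these small effects. Gluconate, with a pKa near 3.7, adds essentially no buffering here, so the driving pH gradients should match.

We therefore expect the NaCl trace to climb clearly above its blank after peptide addition, bending towards a plateau as the gradient dissipates. The gluconate trace should stay close to its blank, with only a small initial step and slow drift, until Triton takes both to 100%. That contrast would support chloride-dependent exchange, although this assay cannot distinguish chloride/hydroxide antiport from proton/chloride symport.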